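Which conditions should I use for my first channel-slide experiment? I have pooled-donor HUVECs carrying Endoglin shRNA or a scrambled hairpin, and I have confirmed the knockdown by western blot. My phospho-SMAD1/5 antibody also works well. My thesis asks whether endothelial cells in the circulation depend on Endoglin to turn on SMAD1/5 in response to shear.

Most people would starve the cells and run 30 minutes of flow in 0.2% serum. Knockdown dampens that response, but BMP9 is far scarcer there than in blood, which can exaggerate a co-receptor's importance.

Instead, leave your main cultures unstarved in 20% serum, including static controls. Compare hairpins at low and high shear, collecting at 30 minutes and 24 hours. Expect no detectable difference early, and higher pSMAD1/5 with knockdown late. Claim dependence only if a loss persists with plentiful ligand, and remember that these expectations come from culture alone.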